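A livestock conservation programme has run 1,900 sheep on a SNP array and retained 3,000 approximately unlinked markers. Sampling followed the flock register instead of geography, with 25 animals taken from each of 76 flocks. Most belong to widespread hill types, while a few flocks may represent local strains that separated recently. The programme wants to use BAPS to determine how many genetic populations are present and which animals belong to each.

A local strain represented by one flock makes up barely one percent of this large sample, and recent separation implies only slight allele frequency differences. Both facts affect whether the search can find it.

Each sheep's alleles are modelled as draws from its population's frequencies. BAPS integrates out those unknown frequencies analytically, giving any partition S an exact score, logML(S) = log P(genotypes | S). This holds for SNPs as for microsatellites. With a uniform prior, the posterior odds of A over B are therefore exp(logML_A − logML_B), however each was found.

The search, however, is not exhaustive. It starts with at most K clusters and accepts improvements. At K = 20, starting clusters average 95 sheep, so a rare strain can be absorbed immediately and never recovered. Replicates share this handicap and can agree. At K = 500, the average is about four, allowing small groups to assemble.

Now observe that every partition of flocks is a partition of sheep. For identical animals, markers and likelihood model, it follows that:

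best possible individual logML ≥ best flock logML found.

This gives the procedure.

1. Cluster flocks as groups, a far smaller problem, beginning with ten runs at K = 30. Record the best logML.
2. Cluster individuals in replicate. Falling short of that bound demonstrates search failure.
3. Increase K through 100, 300, 500 and 800, continuing until the score meets or exceeds the bound and improves no further. Evidence for particular ceilings is thin, so let the scores decide.
4. Where supported, also start from the best flock partition.
5. Take the highest score, compare membership between routes, and then estimate admixture. Report the ceilings and both levels of scores.

If flocks are heavily mixed, the bound is loose and raising K must do the work. Exceeding it never establishes a global optimum, and one ram's offspring can form a high-scoring cluster without being a strain.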